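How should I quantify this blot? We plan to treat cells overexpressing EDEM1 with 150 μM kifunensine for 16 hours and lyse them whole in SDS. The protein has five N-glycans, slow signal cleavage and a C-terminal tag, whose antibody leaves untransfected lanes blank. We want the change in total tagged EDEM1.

Several forms will crowd into one region, which misleads when their combined signal is assigned to just one. On blots for glutamate chains, for instance, a neighbouring protein can be counted as tubulin. Likewise, treated EDEM1 stays shifted without its N-glycans, possibly through delayed signal cleavage, so its shift cannot all be called mannose.

You want the total, however. Cleaved or uncleaved, trimmed or untrimmed, every form carries the tag and belongs in your answer.

Use ordinary densitometry. Load within the linear range, box the whole EDEM1 region, subtract background and normalise to total protein. Then report the ratio of treated to control across independent cultures.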